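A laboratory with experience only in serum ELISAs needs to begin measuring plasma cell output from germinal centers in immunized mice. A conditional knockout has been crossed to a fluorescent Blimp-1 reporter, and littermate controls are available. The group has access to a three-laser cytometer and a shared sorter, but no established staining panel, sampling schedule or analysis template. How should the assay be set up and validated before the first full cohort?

Build the assay around flow counts of germinal center (GC) B cells and reporter-positive plasma cells, validated by ELISpot. Immunize intraperitoneally with 50 to 100 µg NP-KLH in alum, and pilot three control mice each at days 7, 14 and 21, plus unimmunized animals. Day 14 spleen is a sensible main endpoint, with marrow at day 28 or later for durable output.

Assuming violet, blue and red lasers and a GFP or YFP reporter, try CD138 BV421, an aqua viability dye, B220 PerCP-Cy5.5, Fas PE-Cy7, NP-PE, CD38 APC, IgD APC-Cy7 and GL7-biotin with streptavidin BV605. Titrate on immunized spleen, and include Fc block, single stains, fluorescence-minus-one controls and reporter-negative cells. Stain fresh, unfixed cells in the cold, since CD138 is easily lost.

In the template, gate live singlets with generous scatter limits, then B220-positive, CD38-low, Fas-positive GC cells and, independently of B220, reporter-high, CD138-positive plasma cells. Separately count presumed GC-derived precursors among B220-positive, IgD-low, Fas-positive cells. Include both GL7-positive reporter-positive cells and GL7-low or negative reporter-bright cells, since GL7 seems to fade as Blimp-1 rises. Exclude GL7-negative reporter-dim cells, which tend to be unmutated early on. Acquire one to two million events and report absolute counts and plasma cells per GC cell.

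To validate, sort GC and plasma cells onto IgG ELISpot plates, expecting spots almost exclusively from plasma cells. The precursor gate may not hold for every reporter, antigen or day, so check kept and rejected fractions for V gene mutations. Confirm deletion in sorted knockout cells, and use Cre-positive, reporter-matched controls where possible. Repeat on a second day and size the cohort from the observed variation.

Plasma cell counts also include extrafollicular cells, which can dominate early, so support GC origin with high-affinity IgG1 ELISpots and serum ELISAs comparing sparsely and densely conjugated NP-BSA. If origin is central to the claim, add GC fate mapping.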